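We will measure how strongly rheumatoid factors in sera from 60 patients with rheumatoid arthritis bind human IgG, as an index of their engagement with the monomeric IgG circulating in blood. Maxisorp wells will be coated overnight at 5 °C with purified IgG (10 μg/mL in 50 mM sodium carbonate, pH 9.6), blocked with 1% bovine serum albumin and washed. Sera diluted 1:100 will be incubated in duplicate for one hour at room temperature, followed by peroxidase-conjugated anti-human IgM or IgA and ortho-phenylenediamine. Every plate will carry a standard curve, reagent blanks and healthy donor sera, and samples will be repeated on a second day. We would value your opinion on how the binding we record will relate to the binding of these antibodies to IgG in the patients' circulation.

IgG adsorbed to polystyrene forms a dense, immobile layer, and adsorption can distort the molecules and expose Fc epitopes that are poorly accessible in solution. Rheumatoid factors generally bind a single native Fc weakly, but pentameric IgM or polymeric IgA can grip several neighbouring molecules and survive washing. The coated well therefore resembles an immune complex much more than it resembles circulating monomer.

The assay itself illustrates the difference. Serum diluted 1:100 still contains roughly 100 μg/mL IgG, far more per well than the plastic holds. The rheumatoid factors you detect have bound the coating despite this excess of soluble competitor.

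You should obtain reproducible measurements of IgM and IgA rheumatoid factor, with many patients well above the healthy donors. However, these will not be a valid index of engagement with monomeric IgG. Signal combines antibody concentration, avidity and preference for adsorbed IgG, so a strongly positive serum may bind native monomer very little. Even the ranking of patients need not carry over. Standards and repeat runs cannot correct this.

To address circulating IgG, separate the rheumatoid factors from endogenous IgG and measure binding in solution to monomer freshly purified by size exclusion. Alternatively, compete plate binding with monomer up to physiological concentrations, around 10 mg/mL, using aggregated IgG for comparison. Otherwise, describe the outcome as binding to immobilised IgG.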